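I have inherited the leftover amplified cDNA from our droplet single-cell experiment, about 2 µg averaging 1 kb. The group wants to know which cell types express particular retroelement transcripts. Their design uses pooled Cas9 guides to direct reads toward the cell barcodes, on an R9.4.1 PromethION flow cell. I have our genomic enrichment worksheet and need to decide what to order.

A bigger flow cell won't rescue that worksheet. Its phosphatase spares my library's plentiful 3′ hydroxyls, which seem to pick up adapters anyway, so most pores could sit occupied without reading.

I'll cap them first: 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of buffer, for two hours at 37 °C. Then I'll heat-inactivate, purify, dephosphorylate and cut. I also need thermolabile protease, since digesting Cas9 before tailing should roughly quadruple output. Evidence for this setup is thin, so I'll check that early adapter occupancy is near zero.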